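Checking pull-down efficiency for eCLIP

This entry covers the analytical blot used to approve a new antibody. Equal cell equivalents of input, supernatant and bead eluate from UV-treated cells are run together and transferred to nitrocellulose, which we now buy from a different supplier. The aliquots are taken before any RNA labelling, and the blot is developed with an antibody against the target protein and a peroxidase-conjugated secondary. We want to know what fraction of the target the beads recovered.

A new supplier matters when labelled RNA is being imaged. Nitrocellulose can keep non-crosslinked RNA, often around a tenth of the signal and sometimes a fifth or more, and a product with less RNA of its own may keep more, although eCLIP enrichment is usually little affected. Here the light comes from an antibody bound to protein. Any retained RNA is unlabelled and invisible, so quantify this as an ordinary western blot.

1. Confirm even transfer with a reversible protein stain, because bubbles and patchy contact distort comparisons between lanes.
2. Choose an exposure at which no target band is saturated, because clipped bands understate the amount present.
3. Identify the target by size and keep its box clear of the antibody heavy and light chains, which the secondary may detect in the eluate.
4. Subtract local background and divide the eluate band by the input band. The lanes hold equal cell equivalents, so this estimates recovery directly.
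5. Look for matching depletion in the supernatant as a check on that estimate, then record the recovery.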